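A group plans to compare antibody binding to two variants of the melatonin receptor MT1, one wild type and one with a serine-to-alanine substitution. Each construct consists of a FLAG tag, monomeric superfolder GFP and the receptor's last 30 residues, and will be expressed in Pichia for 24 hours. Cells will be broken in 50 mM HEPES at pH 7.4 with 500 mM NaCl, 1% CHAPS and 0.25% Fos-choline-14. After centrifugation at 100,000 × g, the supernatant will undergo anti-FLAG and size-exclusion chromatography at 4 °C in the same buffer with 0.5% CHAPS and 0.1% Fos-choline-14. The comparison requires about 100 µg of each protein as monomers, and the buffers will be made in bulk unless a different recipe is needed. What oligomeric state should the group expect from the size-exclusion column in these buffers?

The receptor name and the detergents make me think first of a membrane protein in micelles, perhaps forming dimers. But this construct contains only the last 30 residues of MT1, from its cytoplasmic tail, and none of the transmembrane helices. I am really looking at soluble, monomeric GFP carrying two short peptides. Its mass is roughly 27 kDa for GFP plus 1 for FLAG and 3 for the tail, or about 31 kDa.

Could the tail pair up by itself? It is short, largely polar and probably disordered, with no obvious association surface, and one serine-to-alanine change is unlikely to create one. Any difference in phosphorylation in Pichia might affect antibody binding, but I would not expect it to change the oligomeric state.

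I then wonder about GFP dimerizing as it becomes concentrated. The monomeric variant has that weak interface disrupted, and 100 µg hardly demands high concentrations. The 500 mM salt should also screen electrostatic sticking.

Could the detergents cause association instead of preventing it? Fos-choline-14 can unfold some soluble proteins, but superfolder GFP is exceptionally stable, especially at 4 °C and pH 7.4. Dropping the detergent concentrations for chromatography would matter if there were a hydrophobic domain to keep covered, and there is none. Micelles will be present, but the protein has no membrane anchor to carry one along. The flexible tail may make it elute slightly earlier than a compact standard of equal mass, which would not indicate a dimer.

I expect both variants to run as monomers, each giving one main fluorescent peak at essentially the same position, and I am highly confident of that. The detergents are probably unnecessary, but obtaining monomers does not call for a different recipe, so I would make the buffers in bulk as planned.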